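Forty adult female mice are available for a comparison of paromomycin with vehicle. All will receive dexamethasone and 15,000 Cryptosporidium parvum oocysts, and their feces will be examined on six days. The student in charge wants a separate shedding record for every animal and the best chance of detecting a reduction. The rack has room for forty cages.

**Should she fill all forty cages?**

No, she should use ten cages of four. Living alone can weaken the infection, leaving paromomycin little to reduce. Among twenty controls, she should plan on eighteen or nineteen shedders in groups, but only eleven or twelve in isolation, with far lower counts. That loss can outweigh the benefit of independent animals.

**How can she get individual records and a valid comparison?**

She marks each mouse and collects its pellets during about ten minutes in a clean beaker. Using one shipment, she randomizes five cages to each arm. She calculates log(mean count + 1) for every mouse, including nonshedders, and compares cage means. With within-cage correlation ρ, twenty mice are worth 20/(1 + 3ρ) independent ones, so she tries several values and adds cages if necessary.

**What if individual housing is required?**

She should assume 55–60% will shed and also check power at 40% with much lower output. These figures rest on limited evidence, so she should first pilot singly housed controls in her own facility.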